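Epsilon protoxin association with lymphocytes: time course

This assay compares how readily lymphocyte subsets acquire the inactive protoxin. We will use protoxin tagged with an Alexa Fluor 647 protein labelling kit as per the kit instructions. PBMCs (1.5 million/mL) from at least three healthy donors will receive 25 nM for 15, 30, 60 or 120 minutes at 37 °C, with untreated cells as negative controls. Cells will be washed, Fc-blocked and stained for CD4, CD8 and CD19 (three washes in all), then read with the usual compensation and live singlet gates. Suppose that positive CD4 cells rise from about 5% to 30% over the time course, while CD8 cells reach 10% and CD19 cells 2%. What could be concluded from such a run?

Let's follow the fluorophore from the labelling tube. Some attaches to protoxin and some stays free, so could we be staining cells with leftovers? The kit's purification step removes most free dye, and the remainder largely hydrolyses to an unreactive, highly charged form that crosses live membranes poorly. After dilution to nanomolar levels, three washes and a live gate, very little should remain. It would also struggle to explain a fifteenfold difference between CD4 and B cells in one tube.

Next, the conjugate meets cells at 37 °C, where it can stay on the surface, be internalised or leave during washing. Internalised dye still fluoresces, even if its protein is degraded, but that counts as acquisition, which is what we are asking about. Nonspecific fluid uptake by resting lymphocytes is too small to be a likely explanation. Washing loses weakly bound material, so our percentages describe cells retaining enough to cross the gate.

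We can conclude that protoxin associates with lymphocytes in a time-dependent, subset-selective way, with CD4 cells acquiring it most readily (30%), CD8 cells less (10%) and CD19 cells barely (2%, judged against untreated background). The run would not distinguish surface binding from uptake, identify a receptor or demonstrate toxicity.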